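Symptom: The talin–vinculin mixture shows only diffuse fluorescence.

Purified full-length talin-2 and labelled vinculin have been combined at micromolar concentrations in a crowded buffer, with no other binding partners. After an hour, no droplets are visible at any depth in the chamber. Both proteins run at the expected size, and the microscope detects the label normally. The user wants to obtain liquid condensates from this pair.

The common response is to add crowder or switch to "activated" vinculin N773A/E775A, but neither addresses the full cause. Vinculin is fastened shut at two head–tail interfaces. That mutant releases one, and the other is enough to prevent condensation with closed talin-2.

Work through these checks in order.

1. Read the vinculin sequencing record. You need full-length protein with N773A, E775A, K944Q, R945Q and K1061Q. Replace wild-type, double-mutant or D1-only constructs, since talin binding alone is insufficient.
2. Confirm that talin-2 includes its dimerisation domain.
3. Calculate the final salt, including stock carryover. Aim for 50 mM KCl with 0.25% methylcellulose (4000 cP) at pH 7.5. The construct requirement may differ outside low-salt, crowded buffers.
4. Premix, dilute and titrate, initially from 1 to 6 µM of each protein. Inspect after an hour at room temperature.

If you must keep wild-type vinculin and can accept a third component, add excess integrin β1D tail peptide. It condenses talin-2, and the resulting droplets recruit unmodified vinculin.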